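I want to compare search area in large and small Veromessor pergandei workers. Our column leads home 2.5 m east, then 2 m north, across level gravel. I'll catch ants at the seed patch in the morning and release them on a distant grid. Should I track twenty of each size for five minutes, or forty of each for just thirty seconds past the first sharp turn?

Your choice depends on the corner in the route. When a traveller has learned a path with two directions in it, a sharp turn may simply join one to the other. Any measurement whose clock starts at that turn can then include ordinary travel under another name.

For you, much of those thirty seconds could be a steady walk north. The supposed search areas would be stretched along that line, and if large workers walk faster, you might conclude that they search more widely before either group had begun to search.

Take the five-minute tracks. After a bent route, displaced V. pergandei can turn onto the next leg's bearing with no trail or familiar scenery to guide them, and scatter only after turning again. Their internal reckoning of position probably prompts the switch. Don't dismiss a turn because it comes too soon to be the corner: runs can average just 40–80% of the leg, or 1–2 m on your route.

Cut each track wherever it turns by more than 60° and holds the change for at least 20 cm. For each size class, run a Rayleigh test on the second segments, then on the third. If the second segments cluster, with a 95% confidence interval that includes north and excludes the way back to release, treat them as travel. Calculate search area from the first segment whose headings scatter, using equal durations for both sizes.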